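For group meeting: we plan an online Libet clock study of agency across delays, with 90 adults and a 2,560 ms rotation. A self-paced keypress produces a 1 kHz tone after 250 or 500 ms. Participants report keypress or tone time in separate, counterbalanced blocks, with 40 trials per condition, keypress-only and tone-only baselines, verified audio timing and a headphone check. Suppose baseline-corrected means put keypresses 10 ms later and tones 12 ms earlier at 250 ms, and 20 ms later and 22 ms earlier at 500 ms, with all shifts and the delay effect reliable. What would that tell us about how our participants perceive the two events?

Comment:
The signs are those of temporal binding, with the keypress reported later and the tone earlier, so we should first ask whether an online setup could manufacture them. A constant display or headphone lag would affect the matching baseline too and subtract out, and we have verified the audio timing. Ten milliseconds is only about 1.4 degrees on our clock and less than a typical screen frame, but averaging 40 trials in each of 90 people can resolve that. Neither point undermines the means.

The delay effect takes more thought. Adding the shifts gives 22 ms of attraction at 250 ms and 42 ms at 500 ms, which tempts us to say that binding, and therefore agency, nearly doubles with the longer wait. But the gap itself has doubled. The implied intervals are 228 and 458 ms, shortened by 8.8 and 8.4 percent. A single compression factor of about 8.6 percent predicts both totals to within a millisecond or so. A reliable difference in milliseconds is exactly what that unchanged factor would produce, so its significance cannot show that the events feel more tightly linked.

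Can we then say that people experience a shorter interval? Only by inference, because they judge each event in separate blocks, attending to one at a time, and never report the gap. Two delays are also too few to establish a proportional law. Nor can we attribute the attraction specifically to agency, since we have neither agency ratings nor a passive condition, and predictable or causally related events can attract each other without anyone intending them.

Could a constant fraction arise with no perceptual change at all? Each mean moves toward the other event by about 4 percent of the gap, which could mean that every report moves a little or that one in twenty-five moves the whole way. Someone who loses track and reports the wrong event does just that. Slips on 4 percent of trials would give 10 ms per event at 250 and 20 ms at 500, almost exactly our numbers. Separate blocks cannot guarantee against one or two lapses in forty trials, and the baselines cannot subtract them, because they contain no second event to confuse.

These means would therefore show that reports shifted, with a real risk that occasional mistakes explain it all, although true binding remains possible. We will keep the reports lying near the other event and fit each person's trials with a wrong-event mixture, comparing it with a no-shift model and a causal-inference model in which events perceived as linked attract each other. We will preregister reporting results with and without the people best described by slips, and claim altered perception only where attraction fits better.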